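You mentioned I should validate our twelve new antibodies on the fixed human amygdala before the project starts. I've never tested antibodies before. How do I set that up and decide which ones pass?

Test each antibody alone against pass criteria you write beforehand. Use papers and the Human Protein Atlas to list which cells and compartments should stain and which should not. Practice on spare amygdala fixed like your project tissue, alongside a known positive region and an antibody your lab trusts.

First compare no retrieval, citrate at pH 6 and Tris-EDTA at pH 9, using the datasheet dilution at 4°C, overnight for paraffin or 72 hours for floating sections. Heat paraffin sections for 20 minutes at 95°C, or floating sections for 30 minutes at 80°C. Then take the best condition and try threefold more and less antibody. Include a no-primary control for each secondary and, for fluorescence, an unstained section, because lipofuscin mimics labeling. Exposing floating sections in PBS to ultraviolet light for 18 to 24 hours before staining reduces autofluorescence. Four antibodies per batch is manageable.

Pass an antibody if it gives the predicted pattern clearly above background at all depths, leaves expected negatives blank, and repeats in two or three donors, including your longest fixed. Keep imaging settings identical to its controls, and record the lot.

Omitting the primary only checks your detection, so unfamiliar targets also need independent support, such as a second antibody against another epitope, in situ hybridization or knockout material.

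If the pattern is right but weak, try longer incubation or tyramide amplification. Some usable antibodies penetrate long-fixed brain poorly, so before rejecting one for faint or superficial labeling in 50 to 100 µm sections, try one or two more 72-hour rounds of fresh primary and recheck the section's middle. If the pattern is still wrong, replace the antibody. Finally, confirm that antibodies you plan to combine tolerate the same retrieval.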